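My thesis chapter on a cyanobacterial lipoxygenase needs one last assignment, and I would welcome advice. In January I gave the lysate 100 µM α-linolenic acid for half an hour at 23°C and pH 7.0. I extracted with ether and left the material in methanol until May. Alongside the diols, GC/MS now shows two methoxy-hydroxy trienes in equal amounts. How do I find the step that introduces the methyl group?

The natural first move is to hunt for a methylating enzyme, but that overlooks four months in methanol. The 15,16-epoxytriene from α-linolenic acid apparently lives far longer than leukotriene A4, surviving incubation and ether extraction. Methanol then slowly yields both 9-methoxy-16-hydroxy diastereomers equally, with no deliberate trapping.

Because this lifetime is only inferred, test it. Prepare another extract, analyze a third immediately, and store a third each in methanol and dry acetonitrile. If your pair builds up only in methanol, describe it as a storage artifact indicating surviving epoxide.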